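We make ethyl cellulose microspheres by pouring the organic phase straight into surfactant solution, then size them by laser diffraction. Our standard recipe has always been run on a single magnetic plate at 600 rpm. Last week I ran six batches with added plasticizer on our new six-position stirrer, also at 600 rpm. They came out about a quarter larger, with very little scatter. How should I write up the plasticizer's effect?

For now, write that both recipe and stirrer changed. Different models at matching rpm can shift diameter by about a third, enough to explain your result. Low scatter cannot exclude a shared bias, and neither can calculating that the necessary speed error looks implausible.

Make three batches of each recipe on each stirrer, keeping vessels and bars identical. Fit log(batch mean diameter) = recipe + stirrer + interaction, and credit the plasticizer if its effect appears within each instrument. Evidence on stirrer bias is limited, so measure yours instead of borrowing a correction.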